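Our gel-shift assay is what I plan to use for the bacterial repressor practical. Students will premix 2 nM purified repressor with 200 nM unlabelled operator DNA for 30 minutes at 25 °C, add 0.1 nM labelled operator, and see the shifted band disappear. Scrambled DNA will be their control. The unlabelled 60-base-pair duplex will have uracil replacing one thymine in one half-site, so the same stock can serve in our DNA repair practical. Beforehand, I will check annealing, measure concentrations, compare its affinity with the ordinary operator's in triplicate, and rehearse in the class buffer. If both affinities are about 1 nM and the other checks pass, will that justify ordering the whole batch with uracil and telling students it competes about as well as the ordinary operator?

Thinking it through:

Uracil pairs with adenine just as thymine does, but lacks the methyl group that faces into the major groove. Repressors sometimes contact that methyl, so a single substitution could weaken binding at one half-site. However, we are measuring exactly that consequence. If both duplexes give affinities near 1 nM in triplicate, any lost contact is too slight to matter for this practical.

Could the large excess of competitor make the comparison misleading? With 2 nM active repressor, a 1 nM dissociation constant and only a trace of probe, about two thirds of the probe should shift. Adding 200 nM competitor leaves roughly one two-hundredth of the repressor free, or 0.01 nM, so the shifted fraction falls to about one percent. A competitor five times weaker would leave about five percent, which could also look like disappearance. The class gel alone would thus be weak evidence of equivalence, but our statement rests on the separate affinity measurements.

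Premixing gives the unlabelled DNA a head start, and a slowly dissociating complex might not equilibrate before loading. Yet we have just found that the band should almost vanish at equilibrium too, so the order of addition cannot create a false lesson. The scrambled control will show whether any DNA at that concentration would have done the same.

That leaves the stability of the shared stock. Uracil in DNA is stable under ordinary storage conditions and for half an hour at 25 °C. Removing it at an appreciable rate requires a glycosylase, which would be a concern in a cell extract. We are using purified repressor, and contamination sufficient to spoil competition would show up in the rehearsal. Poor annealing and concentration errors are likewise covered by the planned checks.

Yes, if those checks pass, we can confidently order the whole batch with uracil and tell the students that it competes about as well as the ordinary operator.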